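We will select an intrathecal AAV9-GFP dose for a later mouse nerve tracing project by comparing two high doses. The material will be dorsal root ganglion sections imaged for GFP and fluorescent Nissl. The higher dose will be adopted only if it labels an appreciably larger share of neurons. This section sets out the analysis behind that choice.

First search outside the Nissl outlines in the highest-expressing ganglia, using unsaturated images. At high intrathecal doses, some intensely GFP-positive mouse sensory neurons lack Nissl staining, so coverage may be underestimated. Add those with visible nuclei to numerator and denominator.

If the dose choice is unaffected, keep Nissl-only counts. Otherwise, try searching all samples and report both values, since this unvalidated correction may read high.

Because satellite cell nodules replace some neurons, also score hematoxylin and eosin sections blind for nodules and infiltrates. If lesions appear, compare doses as percentages of surviving neurons.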